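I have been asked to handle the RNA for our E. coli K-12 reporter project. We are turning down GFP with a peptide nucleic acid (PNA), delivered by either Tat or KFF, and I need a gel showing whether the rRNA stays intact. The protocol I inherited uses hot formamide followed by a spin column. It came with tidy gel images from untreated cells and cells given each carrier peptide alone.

Those images cannot validate the extraction, because none involves a complete conjugate. After Tat-PNA exposure, hot formamide can shift the 23S and 16S bands despite cleanup, while free Tat gives no warning. That knowledge comes from Salmonella, so I must check E. coli myself.

I will split untreated cultures and each targeting and scrambled conjugate culture between formamide and gentle lysozyme lysis (0.5 mg/mL in TE, 5 minutes, room temperature), keeping columns and gel loading identical. If both sequences shift only with formamide, I will blame the extraction and adopt lysozyme.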